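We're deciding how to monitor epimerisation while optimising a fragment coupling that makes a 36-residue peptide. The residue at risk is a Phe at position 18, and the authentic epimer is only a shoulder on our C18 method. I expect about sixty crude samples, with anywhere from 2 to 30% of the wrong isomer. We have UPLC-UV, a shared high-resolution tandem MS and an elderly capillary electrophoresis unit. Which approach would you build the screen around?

I'd build it around a protease digest followed by UPLC-UV. An inversion that gives only a shoulder in a 36-mer often gives baseline separation in a peptide of 6 to 12 residues, and sixty digests can run in parallel.

Choose trypsin, Lys-C or Glu-C to give a piece spanning the coupling junction, so unreacted fragments can't bias the result. Keep cleavage sites a few residues from Phe18 and avoid chymotrypsin, since the D residue hinders nearby cleavage. Start with deprotected crude at 0.5 mg/mL, 1:50 enzyme, pH 7.8 and 37 °C for four hours, then acidify. Run about 0.5% acetonitrile per minute on C18 or phenyl-hexyl, detecting at 214 nm.

Book one MS session to confirm peak identities, complete digestion of both epimers and freedom from coeluting impurities. Check accuracy with 0, 2, 5, 15 and 30% mixtures, and include a spiked crude in each batch.

Before committing, spend an afternoon trying the intact pair on another stationary phase at 30 and 60 °C, since resolving 2% would spare you the digest. If crude peaks interfere after digestion, use extracted ion chromatograms. If there are no suitable cleavage sites, try calibrated MS/MS fragment ratios, though the lower part of your range may be out of reach. Compare precursor charge states with your authentic epimer first, since one can fragment well yet hide the difference. I'd leave CE until last, as it would probably need the most development.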